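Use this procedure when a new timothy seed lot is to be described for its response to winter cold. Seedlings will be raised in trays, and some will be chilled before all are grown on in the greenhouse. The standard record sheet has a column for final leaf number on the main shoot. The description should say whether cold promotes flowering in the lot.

1. Add a heading column beside the leaf column. In greenhouse timothy clones, leaf number generally holds steady even when cold is needed for heading or greatly speeds it. This is not established for seedlings, but heading takes little extra effort to record.
2. Start chilled and unchilled seedlings in long days on the same date, so that they share greenhouse conditions.
3. Set 16 h days and enter that on the sheet. In clones, 12 h prevents flowering and 20 h can disguise a cold requirement.
4. Date each head for about 100 days and list headless plants separately. Do not accept an extended stem as flowering, because stems can form without heads.
5. Repeat with a second sowing, since heading can vary sharply between runs.
6. Compare the columns. If chilling reduces leaves and promotes heading, report both as evidence of a response. If leaves stay level but heading is earlier or more complete, describe the lot as responsive on heading alone. If unchilled plants head equally quickly and fully in both sowings, describe it as unresponsive at 16 h.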